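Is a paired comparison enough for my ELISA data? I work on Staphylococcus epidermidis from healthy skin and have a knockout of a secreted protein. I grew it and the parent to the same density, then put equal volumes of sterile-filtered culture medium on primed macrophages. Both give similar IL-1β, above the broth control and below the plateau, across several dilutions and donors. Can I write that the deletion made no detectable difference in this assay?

The usual approach is to match the input and compare cytokine directly, and its flaw appears when that input consists of bacterial cells. Macrophages may phagocytose a knockout more efficiently than its parent, especially with serum opsonins present, and the surplus can disguise a weaker stimulus. In that setting you would count internal bacteria and test their relevance by inhibiting entry or equalizing loads.

Your material went through a sterilizing filter, though. Neither strain is present in the wells, so neither can be eaten in greater numbers. You have no need for antibiotic protection assays or phagocytosis inhibitors.

Go ahead with the paired analysis. For each donor and dilution, calculate log(knockout IL-1β / parent IL-1β). Average across donors at each dilution, calculate a 95% confidence interval, and back-transform to a fold change. Treat donors as your replicates, averaging duplicate wells first, and show the broth control alongside.

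If the intervals sit closely around one, write that the deletion did not detectably change the IL-1β-inducing activity of culture filtrate. Keep the word "filtrate" in that sentence, since that is what you tested.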